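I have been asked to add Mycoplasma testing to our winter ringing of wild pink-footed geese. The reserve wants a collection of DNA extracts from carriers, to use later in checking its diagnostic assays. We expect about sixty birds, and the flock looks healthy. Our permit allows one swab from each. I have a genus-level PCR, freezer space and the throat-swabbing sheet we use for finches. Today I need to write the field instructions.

My first decision is where that swab goes, since no PCR can recover what I never collected. The finch sheet targets an organism of the eyes and airways. Goose mycoplasmas are associated with the cloaca and reproductive tract, in healthy wild birds as well as farmed or sick ones. Something like three quarters of wild geese may test positive at the cloaca, against a few percent at the throat. Copying the sheet could leave my collection nearly empty, so I will specify the cloaca.

The ringers should ease a sterile synthetic swab 1–2 cm into the vent and turn it against the wall, collecting lining and not merely faeces. It goes into PCR-compatible preservative, stays cool, and reaches −20 °C or below that day. Those handling details are ordinary practice, not proven optima.

I will screen by genus-specific 16S rRNA PCR, with an internal amplification control so that faecal inhibition cannot pass for a negative. Positives get species PCRs, starting with M. anserisalpingitidis as the likeliest, then M. anseris, M. anatis and M. cloacale. Anything left unidentified gets its 16S product sequenced, because it could be an unnamed goose Mycoplasma. I will also confirm several M. anserisalpingitidis results by partial rpoB sequencing.

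How far can I trust this for pink-feet? The evidence is thin and comes mainly from shot white-fronted and bean geese. Mine are close relatives, but they are a different species and alive, so I cannot promise a yield. I will ask permission to swab both sites on fresh carcasses from wildfowlers, and compare how many are positive only at the cloaca with how many are positive only at the throat.

The catalogue will give positives over birds tested, by host species and site, and note that finding DNA establishes neither illness nor spread.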